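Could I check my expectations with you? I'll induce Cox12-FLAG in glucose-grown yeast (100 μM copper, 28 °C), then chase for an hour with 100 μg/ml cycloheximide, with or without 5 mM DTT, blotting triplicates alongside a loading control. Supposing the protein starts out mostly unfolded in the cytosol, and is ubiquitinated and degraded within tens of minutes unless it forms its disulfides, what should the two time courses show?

Cycloheximide stops new synthesis, so you're following the Cox12 that exists at time zero. That pool has two competing fates. It can enter the mitochondrial intermembrane space, where Mia40 helps it form the two disulfides that trap it in a folded state, or it can linger in the cytosol and be degraded. DTT enters cells readily, and 5 mM should keep those cysteines largely reduced. I did wonder about DTT also provoking an ER stress response, but that would need new proteins to substantially raise degradation capacity, and translation is blocked in both arms.

So with DTT, I'd expect the band to fall steadily relative to the loading control. As a rough illustration, a 20-minute half-life leaves about an eighth after an hour. Without DTT, you should see some early loss, then a levelling off as the surviving molecules oxidise and become protected. The height of that plateau depends on how well import and folding compete with degradation, but the DTT curve should fall faster and finish lower.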